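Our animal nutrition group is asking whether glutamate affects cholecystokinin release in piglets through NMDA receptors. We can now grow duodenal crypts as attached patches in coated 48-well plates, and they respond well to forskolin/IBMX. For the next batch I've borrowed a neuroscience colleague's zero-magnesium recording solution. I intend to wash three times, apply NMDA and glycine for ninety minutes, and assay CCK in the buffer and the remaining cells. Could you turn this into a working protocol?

Leaving out magnesium is the standard way to expose NMDA responses, but here it could strip the crypts from your plate. Established cultures can come away quickly despite ample calcium, probably because their integrins require Mg²⁺. Tolerance in neurons or GLUTag cells offers no reassurance. Only one laboratory's unquantified experience underlies this warning, so test the following plan on your pig material.

1. Make magnesium-containing saline your wash and default stimulation buffer. Use, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4. Supplement it with 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

2. Rehearse all three washes and the ninety minutes on extra wells, incubating at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. Count patches in identical fields at the start and finish. Go only as low as leaves retention, LDH leakage, resting CCK release and the forskolin/IBMX response comparable to 1.2 mM.

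3. Estimate the unblocked fraction with the neuronal approximation 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. Even 0.3 mM leaves only about a fifth available at −60 mV, so an absent response is inconclusive.

4. Should every reduction fail, depolarize mildly with KCl, giving controls the same addition because it stimulates release itself. A tolerant cell line is another option if it expresses both CCK and the receptor subunits.

5. Run an antagonist with and without NMDA plus glycine, and try 300 µM glycine too. Be prepared for a change in either direction.

6. Verify attachment after each run and spin the collected buffer. Express released CCK as a percentage of released plus cellular CCK. Treat any increase with thinning patches or a falling total as suspect, since lost cells shrink that denominator.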